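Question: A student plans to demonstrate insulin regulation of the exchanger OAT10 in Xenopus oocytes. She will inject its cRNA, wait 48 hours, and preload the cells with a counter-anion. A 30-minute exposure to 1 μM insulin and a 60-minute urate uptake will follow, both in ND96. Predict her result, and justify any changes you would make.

Model answer: The hormone must work through the oocyte's own receptor, in a saline intended for general maintenance. Conditions adequate for survival can be poor for a particular response, making a regulated protein appear unregulated.

ND96 contains 2 mM K⁺, which can mask even severalfold insulin effects in oocytes, probably by weakening the signal. She therefore risks seeing little change and dismissing OAT10, whose urate uptake does respond when K⁺ is absent.

She should exchange the KCl for equimolar NaCl and rinse the oocytes into that medium for both incubations. An ND96 series should run alongside, with untreated and water-injected controls in each buffer. Preloaded URAT1 makes a suitable nonresponding control. Withdrawal of K⁺ may alter resting uptake, and not equally for every transporter, so she should subtract background and present the absolute rise next to each fold change.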